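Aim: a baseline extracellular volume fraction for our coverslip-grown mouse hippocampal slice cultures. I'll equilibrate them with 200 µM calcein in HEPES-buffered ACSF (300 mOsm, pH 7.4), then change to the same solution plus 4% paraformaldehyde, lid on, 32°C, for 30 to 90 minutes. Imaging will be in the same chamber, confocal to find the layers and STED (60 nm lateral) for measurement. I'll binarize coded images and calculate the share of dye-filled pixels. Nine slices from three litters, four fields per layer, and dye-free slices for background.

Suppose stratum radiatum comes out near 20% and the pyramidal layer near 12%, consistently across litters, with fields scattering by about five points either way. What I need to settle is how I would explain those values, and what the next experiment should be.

The natural explanation is packing. The pyramidal layer is dominated by large, closely apposed cell bodies, whereas radiatum contains fine processes with much more membrane, and hence more intervening space, per unit volume. Values of 12% and 20% fit that anatomy and the usual range for living hippocampus.

Could fixation have produced them instead? Four percent paraformaldehyde adds over 1,000 mOsm on paper, but formaldehyde crosses membranes quickly, so it exerts little sustained osmotic pull. The collapse of extracellular space familiar from perfusion fixation is largely tied to ischaemic swelling, and a thin culture fixed directly from its bath should mostly escape that. Collapse would also leave only a few percent, far below my values. Membrane damage could push the other way by admitting calcein, but widespread entry would light up cell bodies and raise the pyramidal value especially. A consistently low value there argues against it.

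The packing explanation holds. I'll report approximately 20% and 12% as the baseline under these fixation and imaging conditions, averaging fields within slices and showing the litters separately. Five points of field scatter is compatible with local differences in cell packing and leaves the eight-point layer difference clear. Next I'll outline the cell bodies and recalculate the fraction in the remaining tissue. If they account for the difference, the pyramidal value should rise towards that of radiatum.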